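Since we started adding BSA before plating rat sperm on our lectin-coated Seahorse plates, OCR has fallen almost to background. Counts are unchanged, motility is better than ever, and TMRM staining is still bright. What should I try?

Attach the sperm without BSA, then add it afterwards. It is probably blocking the coating, so healthy sperm swim out of the tiny measuring chamber at the bottom of the well. Good motility and bright TMRM both fit that, and your counts won't show it unless you count only attached cells.

Wash the sperm gently into BSA-free medium, plate with wide-bore tips, and use your previous spin settings, since rat sperm are easily damaged. Give them 10 to 15 minutes to attach, check that the heads are stuck with the tails beating, and slowly top up with warm medium containing BSA.

On one plate, compare no BSA, BSA before plating and BSA after attachment, photographing the well centres before and after the run. If early BSA leaves few anchored sperm and late BSA restores OCR, you have your answer. If they also let go after late addition, reduce it to about 1 mg/mL, use fresh coating and shorten the mixing. Where BSA is needed for capacitation, do that incubation in a tube and wash it out just before plating.

Should it have to be present throughout, an Oroboros or Clark electrode avoids attachment altogether. You could also try uncoated wells, loaded heavily enough to keep sufficient swimmers in the chamber. Mouse sperm work at about 8 million per 200 µL on an XFp, but rat sperm may differ, so titrate and check that mixing restores oxygen between readings. Normalize to the sperm in the chamber (2 µL on an XFp), using a post-run count. Retitrate FCCP whenever BSA stays in the assay, because albumin binds it.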